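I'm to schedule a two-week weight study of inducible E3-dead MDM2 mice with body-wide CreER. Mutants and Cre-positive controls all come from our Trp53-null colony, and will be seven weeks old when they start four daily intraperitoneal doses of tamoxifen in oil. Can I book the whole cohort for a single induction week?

Spontaneous tumors are the obvious concern, but we finish at nine weeks of age, well before most appear.

I also notice that the injections coincide with switching on an allele known to sharpen stress responses. That combination can make a tolerable procedure harmful to mutants alone. E3-dead mice can suffer severe gut injury after abdominal dosing, probably because local stress activates their accumulated p53. If that applied here, I'd need time for a subcutaneous pilot first.

But the allele primes that response by letting p53 build up, and this colony makes no p53. There is nothing to accumulate or activate, so I have no reason to add a route comparison. I'll book one week, inject intraperitoneally, and keep our usual welfare checks.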